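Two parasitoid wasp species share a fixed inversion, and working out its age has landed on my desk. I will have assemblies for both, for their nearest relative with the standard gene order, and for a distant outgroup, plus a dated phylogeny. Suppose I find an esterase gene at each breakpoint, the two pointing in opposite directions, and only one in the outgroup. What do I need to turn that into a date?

My instinct is to date the esterase pair, but that dates a duplication. In Drosophila, a gene can duplicate after the outgroup splits off and later be separated from its copy by an inversion, so copy divergence overstates the inversion's age. That gap is inferred from synonymous changes in just one gene pair. Wasps are untested, so I will allow for both an earlier duplication and one made by the breaks themselves.

What I need most is the phylogeny. The inversion normally falls between the two carriers' common ancestor and their split from the nearest noncarrier, however the copies arose.

Next I will build a gene family tree to confirm that both esterases are co-orthologs of the outgroup gene. Then I can calculate T = K/(2r), with K their synonymous divergence and r a neutral rate for wasps.

I will report the interval from the phylogeny as the inversion's age. The esterase date becomes my working estimate only if it falls inside, and a clearly older one goes on a separate line as the duplication's age.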